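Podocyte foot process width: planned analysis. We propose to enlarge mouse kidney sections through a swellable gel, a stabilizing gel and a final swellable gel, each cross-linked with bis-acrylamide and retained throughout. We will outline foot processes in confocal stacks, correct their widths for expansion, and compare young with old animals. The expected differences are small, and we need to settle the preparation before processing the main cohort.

We will first split several denatured, expanded first gels to decide whether to quench between castings. In mouse brain, quenching improves fidelity, a finding of bench experience that lacks a quantified comparison. Kidney is untested, so we will presume neither that it helps nor that it is harmless. Casting straight through by habit would overlook the bound vinyl groups that remain in each gel and can enter the next polymerization.

One piece from each gel will receive 0.2% ammonium persulfate and 0.2% TEMED in ultrapure water, without monomer, for 2.5 hours at 37 °C with gentle agitation. Its partner will receive equally warm water. Both will be washed in water for 30 minutes at 37 °C and again at room temperature. Each piece will get its assigned treatment again after the stabilizing gel has been cast and washed.

Following final expansion, a blinded scorer will rate distortion and the continuity of foot process outlines. We will quench the entire cohort at both stages if treated pieces score better, and otherwise process every kidney without the step.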